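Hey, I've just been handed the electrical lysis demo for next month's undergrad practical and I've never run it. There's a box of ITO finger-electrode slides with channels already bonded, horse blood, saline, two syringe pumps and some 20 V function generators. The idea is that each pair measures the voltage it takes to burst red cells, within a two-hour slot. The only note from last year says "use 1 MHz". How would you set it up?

I'd have students watch flowing cells under a microscope and find the lowest voltage at which none come out intact. Keep the 1 MHz, as a sine wave with zero DC offset, because it suppresses electrolysis while still charging the cell membranes. Flow matters because, in saline at this frequency, negative dielectrophoresis pushes stationary cells onto the weak-field finger centres, where they can survive your full voltage. Flow carries them across the strong field at each edge. Rotate pairs through the two pumps, or try raised reservoirs for extra stations.

Try it yourself this week, since the main uncertainty is whether your generators are strong enough. Red cells need very roughly 1 to 3 kV/cm peak, and "20 V" usually means peak to peak, so only 10 V peak. Gaps of 20 to 30 µm are promising, 50 µm needs nearly full output, and 100 µm is unlikely to work. Tall channels may leave survivors. Set the generator's load setting to high impedance and check the pad voltage on a scope with the channel filled, as saline will pull it down.

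Dilute defibrinated or anticoagulated blood about 1:200 in 0.9% saline on the day. Pump at 1 to 2 mm/s (flow rate divided by cross-section), about 10 µL/hr in a 50 × 40 µm channel. Take phone video of the inlet and outlet with a 40× objective and the condenser diaphragm partly closed. Start at full voltage, wait a few transit times, and count moving intact cells, checking that they aren't collecting on the fingers. Switch off, confirm that cells reappear, and repeat in 1 to 2 V steps downwards. Students then plot percentage lysed against voltage and report the threshold with their flow speed, since faster flow needs more voltage.

Allow 20 minutes for briefing, 20 for setup and controls (no voltage, and blood in water to show lysis), 50 for measurements and 30 for analysis and rinsing. Keep runs short, with cooling between, since heat alone damages red cells near 50 °C. Tell them to switch off if bubbles appear or the ITO darkens, and keep spare slides.

If your trial gives little lysis, try slower flow, then 500 kHz, then saline diluted to about 0.6% to swell the cells, checking that they survive without voltage. Failing that, borrow an amplifier and run one shared station.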